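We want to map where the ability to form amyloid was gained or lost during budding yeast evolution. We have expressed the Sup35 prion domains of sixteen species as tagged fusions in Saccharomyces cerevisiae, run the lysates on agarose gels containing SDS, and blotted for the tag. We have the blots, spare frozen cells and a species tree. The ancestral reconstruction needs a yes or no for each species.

Each false "no" can put an imaginary loss on the tree, so derive the scoring from what produces a signal.

A smear requires polymers that both survive SDS and enter agarose. Familiar yeast prions meet both conditions at room temperature and dissolve when boiled, which explains the customary demand for collapse to monomer.

A tougher amyloid dissolves only partly, so it smears after boiling too. Another may stay outside the gel until boiled, probably because heat breaks huge assemblies into smaller polymers. The customary rule rejects both. Yet boiling everything would erase the familiar kind. It follows that you need both treatments, and that **a polymer smear after either counts as evidence of amyloid, with no collapse required.**

1. Clear lysates at 1,600 g for 10 minutes to keep large aggregates.
2. Bring them to 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol.
3. Split each sample. Boil half for about 7 minutes while the rest stays at room temperature.
4. Run the halves side by side on 1.8% agarose with 0.1% SDS, with soluble and heat-sensitive amyloid controls. Transfer the wells too.
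5. Verify that boiling collapsed the amyloid control.
6. Enter "yes" if either lane smears, even when the unheated lane is empty. Enter "not detected" for monomer alone in both. If nothing migrates, check expression, clearing losses and transfer first.
7. Support positives by finding cellular assemblies that stain with thioflavin T and survive 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent. Neither detergent nor hexanediol resistance alone proves amyloid.

Evidence for the resistant patterns is qualitative and limited to one ortholog, and the size explanation is unproven, so let your paired lanes show which species behave this way. Finally, repeat the reconstruction with negatives coded as unknown, since some domains need a resident prion to nucleate.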